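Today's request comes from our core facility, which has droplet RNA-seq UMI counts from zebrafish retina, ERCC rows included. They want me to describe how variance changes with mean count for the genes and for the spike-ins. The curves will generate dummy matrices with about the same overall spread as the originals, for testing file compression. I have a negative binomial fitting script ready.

Would fitting overstate anything? It could if I were treating the curve as technical noise to find variable genes. Then I would omit the potentially noisier ERCCs and use a depth-adjusted Poisson expectation, verifying it on RNA-only droplets since reports conflict.

But these dummy files should reproduce the total spread, so depth, biology and spike-in scatter all belong in the fit. I will fit variance = μ + φμ² against mean count μ, separately for genes and ERCCs, draw negative binomial counts, and compare their variances and zero fractions with the originals.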